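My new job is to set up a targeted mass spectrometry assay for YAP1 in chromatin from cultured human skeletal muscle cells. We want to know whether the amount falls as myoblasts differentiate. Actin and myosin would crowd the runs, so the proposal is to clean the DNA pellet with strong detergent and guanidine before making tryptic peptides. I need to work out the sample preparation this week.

The instrument can only count what survives my cleanup. In these cells, even RIPA strips YAP1 from the DNA pellet, so both stages could look empty. Crosslinking before lysis with DSP, dithiobis(succinimidyl propionate), lets YAP1 stay while guanidine removes most protein, actin included. That holds for blots, so I'll begin there and blot an aliquot before trusting peptide signals.

Each rinsed 10 cm dish gets 30 minutes at room temperature under 6 mL PBS containing 1 mM DSP, followed by 15 minutes with 180 µL of 1 M Tris pH 8.0. A sister dish at each stage gets solvent alone.

I'll scrape into 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, supplemented with RNase and protease inhibitors. Then come a 10-minute spin at 15,000 × g and five washes in 400 µL PBS.

To recover the protein, I'll sonicate in 100 µL of the same mixture lacking guanidine, add micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, and spin at 20,000 × g for 30 minutes. Only around half the retained YAP1 dissolves, so I'll keep both portions. DTT will open the crosslinks, after which I can alkylate, remove detergent and add trypsin. Cleaved DSP leaves a remnant on lysines, which my choice of peptides must allow for.

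Mitochondrial and cytoskeletal proteins will turn up too, and DSP might tether bystander YAP1. I'll write "retained" until a nuclease-free digest and ChIP-qPCR support "bound".

Nuclear exit during differentiation can be followed by conventional fractionation, with matched immunostaining because laboratories don't all get the same recovery. For the spectrometer samples, DSP goes on before any detergent does.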